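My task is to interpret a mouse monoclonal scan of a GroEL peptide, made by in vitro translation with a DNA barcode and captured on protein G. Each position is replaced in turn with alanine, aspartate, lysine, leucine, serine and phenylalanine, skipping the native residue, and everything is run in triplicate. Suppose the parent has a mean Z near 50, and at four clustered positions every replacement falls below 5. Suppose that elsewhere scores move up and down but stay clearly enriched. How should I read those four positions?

I should first check whether chemically different replacements agree, and at these four positions they do. Small, charged, polar and bulky residues all abolish binding, starting from a parent that scores far above the threshold. That is the usual evidence for a critical position.

There is a known way to be misled in these scans. Putting a single cysteine into a peptide that has none can lower enrichment even outside the epitope, so a drop from that variant alone can pass for a contact. My six replacement residues do not include cysteine, however. None of these losses can come from introducing it, and I have no reason to add cysteine controls or treat the probes.

The movement at the remaining positions does not change my reading. Flanking substitutions can shift Z scores widely without a consistent direction by amino acid, and those variants still bind. I will not turn an isolated dip into an extra contact.

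I will report the four positions as critical for binding and proceed with the ordinary analysis.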